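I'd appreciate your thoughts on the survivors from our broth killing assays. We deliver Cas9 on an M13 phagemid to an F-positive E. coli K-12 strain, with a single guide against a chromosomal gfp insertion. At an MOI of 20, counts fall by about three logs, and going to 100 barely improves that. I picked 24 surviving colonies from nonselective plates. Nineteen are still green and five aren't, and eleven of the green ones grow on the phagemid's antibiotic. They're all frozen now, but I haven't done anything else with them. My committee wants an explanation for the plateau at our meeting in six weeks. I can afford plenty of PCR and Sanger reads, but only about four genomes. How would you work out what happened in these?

The plateau probably reflects both failed delivery and genetic escape. Restreak all 24, then rechallenge, using a different phagemid marker for resistant isolates.

1. The eleven green, resistant isolates probably carry defective phagemids. Sanger sequence the guide, cas9 and target. Defects call for a fresh prep from a verified clone.
2. The eight green, sensitive isolates probably escaped delivery. Normal killing on rechallenge suggests temporarily absent pili. Otherwise, check for F by PCR and test transduction with a non-targeting phagemid.
3. The five nongreen isolates probably have gfp deletions. Amplify across the insertion and sequence, moving outward if nothing amplifies.

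By week three, send the parent and three unexplained isolates for genomes. Also plate a repeat assay with and without antibiotic to show your committee what fraction of survivors carry the phagemid.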